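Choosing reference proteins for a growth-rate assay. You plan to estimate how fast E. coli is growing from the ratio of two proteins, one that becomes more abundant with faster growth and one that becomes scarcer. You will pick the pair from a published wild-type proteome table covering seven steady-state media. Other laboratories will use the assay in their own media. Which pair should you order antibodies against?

Hold the order. Roughly a third to a half of E. coli genes lack a consistent slope direction across datasets, so one table cannot settle your pair.

Gather independent datasets covering many conditions. Within each, regress ln(protein copy fraction) on growth rate, then compare your candidates' signs and slope sizes. Where they conflict, list every estimate, and label any consensus as a weighted average of those sources. A response seen only once is unconfirmed, even in the original media. Order antibodies for a pair whose opposite directions recur across the datasets.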